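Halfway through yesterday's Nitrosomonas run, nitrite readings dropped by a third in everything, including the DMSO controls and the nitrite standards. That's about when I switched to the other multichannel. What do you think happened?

My bet is that the second multichannel delivered about a third less sample into the Griess plate. The standards contain no cells, so their drop puts the fault in the measurement, and your Nitrosomonas were probably fine. Check the volume setting or stored program first, since 20 µL in place of 30 would do exactly this. Poorly fitting tips or worn seals are next, although those usually give uneven channels. Switching from reverse to forward pipetting can also shrink small transfers if you had been blowing out the excess before.

The quickest test is to weigh ten dispenses of water from each pipette at yesterday's setting, using the same tips and allowing 1 mg per µL. Then transfer one nitrite standard with both pipettes into the same plate, which will expose any bad channels. Correct the setting or tips, or send the pipette for service if it still falls short.

If the pipettes agree, or you only used that one to add Griess reagent, which is normally in excess, look at what else changed at halfway. A new reservoir or batch of reagent, a shorter color development time, or a different reader wavelength could each lower everything. Run standards with fresh and yesterday's reagent, and read at 540 nm after 10 and 20 minutes.

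You can probably rescue the run. Convert each plate using standards pipetted the same way as its samples, because a proportional error then cancels. Check that those standards are still linear and that the corrected DMSO controls line up across the switch. Don't calculate rates across it from raw absorbances. If the loss varies by channel, or a plate has no matching standards, reassay any saved cell-free supernatants or repeat that part. Also check whether this pipette dispensed cells, ammonium or inhibitors, since standards won't correct those errors.

Next time, keep one pipette for all the sample and standard transfers, and put standards on every plate.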